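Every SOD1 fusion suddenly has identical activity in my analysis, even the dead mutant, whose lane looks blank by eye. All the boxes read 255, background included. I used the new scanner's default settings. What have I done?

You've most likely overexposed the scan. In an 8-bit image, 255 is the maximum value, so bands and background have all been clipped to white and the numbers say nothing about activity. If you can still see pale bands against purple on the gel, the experiment is probably fine.

Open the original file and hover over the bands and background to tell these causes apart:

1. If the original reads 255 throughout the gel, the scanner clipped it, probably through automatic exposure or a document mode that whitens backgrounds. That file can't be rescued, so rescan.
2. If the original has a range of values, your processing lost them. Applying a threshold or contrast adjustment can do this, as can converting to 8-bit with a narrow display range. Measure the untouched file.
3. If the pixels vary but your results still say 255, check that you're reading Mean rather than Max. In ImageJ's Set Measurements, also untick "Limit to threshold" and set "Redirect to" to None.

For the rescan, use transmission mode if available, 16-bit greyscale and 300 dpi, and save as TIFF. Turn off automatic exposure, background removal and sharpening, and set gamma to 1. Adjust the exposure until neither the clearest band nor the darkest background touches the ends of the histogram. If the scanner won't allow that, use a gel imager with white transillumination and manual exposure. Meanwhile, keep the gel in water in the dark, since light keeps developing the stain.

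Then convert to optical density, use identical boxes, and subtract each band's value from the adjacent purple background, because SOD activity is a loss of stain. The dead mutant should come out near zero at the fusion's position, with wild type well above it. Check those two before measuring the rest, then save the settings as a preset.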